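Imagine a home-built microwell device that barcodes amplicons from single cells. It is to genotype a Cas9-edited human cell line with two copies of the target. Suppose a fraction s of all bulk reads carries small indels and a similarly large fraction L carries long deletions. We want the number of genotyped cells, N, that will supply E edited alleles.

N cells supply 2N alleles, called edited at rate p, so N = E/(2p). Setting p = s + L assumes both assays report long deletions equally. For Tapestri, at a long-deletion-rich PDCD1 site in primary human T cells, they don't: deletions above about 40 bp are scarcer and editing reads substantially below bulk. For microwells this is unsettled, so compare both assays' indel-length histograms, as fractions of all alleles, on one pool. Assuming every long deletion is missed gives the uncalibrated opening estimate N = E/(2s). Start there, then substitute the pilot's measured p.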